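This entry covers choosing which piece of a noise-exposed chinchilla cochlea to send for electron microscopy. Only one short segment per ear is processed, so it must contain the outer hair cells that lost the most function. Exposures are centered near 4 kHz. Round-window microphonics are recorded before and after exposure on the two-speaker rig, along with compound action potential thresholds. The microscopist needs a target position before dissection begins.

The usual way to localize the microphonic is to suppress a probe tone with a nearly identical frequency. That isolates currents which mostly cancel, leaving a signal about 18 dB down at 4 kHz, even with a rippled spectrum. Noise may then decide where you cut.

1. Sweep a 55 dB SPL suppressor across candidate places at 2.1 times the frequency of a 30 dB SPL probe. The affected currents are then nearly in phase, giving a signal only about 8 dB down.

2. Subtract the suppressed from the unsuppressed response at the probe frequency. Use complex amplitudes, because phase also changes.

3. Average about 13 times longer per condition than for single tones, to preserve signal quality. Require baselines 6 dB above noise, taken as half the difference between repeats.

4. Convert the suppressor frequency showing the greatest loss to position with a chinchilla frequency map. The probe frequency would send the microscopist an octave too far apically.

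5. Compare with the threshold notch before cutting, because this localization has had little validation.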